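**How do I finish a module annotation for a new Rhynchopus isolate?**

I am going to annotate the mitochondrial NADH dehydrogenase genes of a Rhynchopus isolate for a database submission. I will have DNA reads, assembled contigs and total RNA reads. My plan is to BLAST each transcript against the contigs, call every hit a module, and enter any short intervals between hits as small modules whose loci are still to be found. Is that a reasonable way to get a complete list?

**Best answer**

Keep the BLAST step, but compare each interval with the DNA beside its two neighbours before you call it a module.

Rhynchopus has clustered A-to-I and C-to-U editing, and in diplonemids these clusters often sit near junctions. BLAST treats the edits as mismatches and can stop short of a module's end. Apparent mini-modules that fit a neighbouring flank are known from Hemistasia phaeocysticola cox1, where they are most likely edited module ends. For your isolate, decide one interval at a time.

1. Extract the genomic sequence following the upstream hit and the sequence preceding the downstream hit, both in transcript orientation.

2. Continue each alignment into that sequence. Count DNA A with cDNA G, DNA C with cDNA T, and known DNA variants as matches. The reverse substitutions remain mismatches. Permit up to about 50 extra Ts after the upstream module for appended uridines.

3. Shuffle each flank many times and repeat the same scoring. This matters most, because looser matching also makes accidental fits easier.

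4. If a real flank clearly outscores its shuffles, try extending that module first. Check the DNA reads to exclude genomic variants before you list editing sites.

5. If neither does, keep the interval unassigned and search every contig and the raw DNA reads with the same allowances. For a long interval that fits neither flank, look for a missing module, including on chromosomes you have not sampled.

6. For an interval of only several bases, alignment cannot decide, and a wrong merger would delete a module and invent editing sites. Look for the neighbours' unspliced precursors in your RNA reads. An edited copy between the module body and its untrimmed flank supports extension. Finding none settles nothing, since trimming might come before editing.

Submit an interval as a separate module when it has a unique locus and a precursor of its own.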